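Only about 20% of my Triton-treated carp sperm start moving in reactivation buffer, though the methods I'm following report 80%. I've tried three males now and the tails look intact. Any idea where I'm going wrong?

My best bet is the Triton step, since both over- and under-extracted tails can look intact. Try 0.04% Triton on ice for 15, 30 and 60 seconds at a fixed milt dilution, then dilute at least twentyfold into reactivation buffer. Check a sample with propidium iodide. Unstained heads mean you need more detergent or less milt, while uniform staining with better motility at shorter times means you were over-extracting.

Next I'd suspect the reactivation buffer. Remake it with fresh, neutralised 1 mM ATP, magnesium about 1 mM above that, fresh 1 mM DTT and 0.5 mM EGTA, and check that the final pH is near 8. If it beats the old buffer on the same extract, you have your answer.

The third possibility is urine contamination, which is common when stripping carp and could affect all three males. Intact sperm should be still in immobilising saline and over 80% motile in water. If they aren't, empty the bladder, dry the vent and discard the first milt. An hour on ice in buffered 200 mM KCl can restore a poor sample.

Score promptly on BSA-coated slides, because tails stuck to glass look dead. If you're still at 20%, try replacing chloride with potassium acetate, which is gentler on axonemes, and ask the authors whether their 80% included twitching cells. Failing that, compare 50, 200 and 1,000 µM ATP, since in zebrafish more ATP speeds the beat but starts fewer cells, especially in high calcium, though carp may differ.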